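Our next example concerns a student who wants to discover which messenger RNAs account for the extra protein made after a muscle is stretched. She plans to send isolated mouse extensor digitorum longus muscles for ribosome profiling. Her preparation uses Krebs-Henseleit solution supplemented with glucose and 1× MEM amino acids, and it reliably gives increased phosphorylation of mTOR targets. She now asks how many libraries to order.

She should order none until she knows that extra protein is being made. In her solution, mTOR targets can become phosphorylated with no measurable gain in overall synthesis, so she could spend her budget profiling muscles that lack the response she hopes to explain.

Have her change to high-glucose DMEM, at 25 mM glucose, and label stretched and unstretched muscles with ³H-phenylalanine for the final half hour. Because this medium effect is documented by just one group, she should see incorporation rise herself, then collect her sequencing samples in DMEM.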